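Hydroxyurea is used in young liver flukes as a pause button for stem cells. You stop division, wash the drug out, and see which genes come back. But after a week at a high dose, dividing cells stay scarce, possibly because they are dead, and you discard perfectly good stem-cell genes.

The general trouble is that we give a chemical one job and assume that the cells are otherwise untouched. Whatever harm it does then goes into our notebooks as a property of the organism.

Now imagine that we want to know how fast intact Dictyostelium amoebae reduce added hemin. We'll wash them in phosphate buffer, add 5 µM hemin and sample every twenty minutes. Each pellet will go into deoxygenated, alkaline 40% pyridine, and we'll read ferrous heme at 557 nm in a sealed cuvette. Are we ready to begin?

Notice that we are again trusting cells to endure a heavy dose, with no way of separating injury from activity. Pyridine is our hydroxyurea, and its one job is to lift heme off the surface. The flukes lost a signal, but we may gain one. We know that from yeast, where 40% pyridine sends the ferrous reading upward, probably by letting reductants out. For amoebae this is only a suspicion, but we could be reporting reduction that happened during extraction.

So we need a pilot. In yeast, 10–20% pyridine gives fairly stable readings even with NaOH, and that supplies our starting recipe: 10% in 0.2 M NaOH for one to two minutes, an immediate spin, and an increase to 20% once the cells are out. Compare it with 20% and 40% extractions, scanning four times in fifteen minutes. Keep the lowest concentration that gives agreeing scans and adequate heme recovery after dithionite.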